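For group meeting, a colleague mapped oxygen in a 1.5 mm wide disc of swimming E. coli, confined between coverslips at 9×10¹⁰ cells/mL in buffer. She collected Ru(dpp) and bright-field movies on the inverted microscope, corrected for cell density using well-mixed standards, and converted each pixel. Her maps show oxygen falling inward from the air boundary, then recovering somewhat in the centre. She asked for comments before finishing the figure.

The central recovery is almost certainly false, because oxygen cannot enter through the glass. Bacteria that run out of oxygen stop swimming and sink, forming a layer that dims the dye and so resembles oxygenation. Well-mixed standards do not capture this. She should outline the dense core from bright-field in every frame, check that its cells are motionless, and shade it as inferred anoxic. Only the surrounding motile shell should go through her calibration. The resulting profile should drop to about zero where it meets the shaded region.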